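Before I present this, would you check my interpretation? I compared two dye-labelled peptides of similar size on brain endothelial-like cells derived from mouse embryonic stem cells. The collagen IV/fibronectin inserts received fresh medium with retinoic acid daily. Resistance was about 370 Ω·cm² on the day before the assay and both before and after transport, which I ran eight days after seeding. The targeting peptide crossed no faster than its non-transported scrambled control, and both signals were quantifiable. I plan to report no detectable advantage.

Your interpretation is reasonable. Similar permeabilities can mislead when these mouse cells are assayed two or three days after seeding. They need about a week to tighten, and before then leakage between cells can swamp a real difference in transport.

You ran yours on day 8, with resistance steady at the level expected of a mature monolayer. An immature barrier does not explain the result, and there is no reason to repeat the work with a longer wait.

Finish the usual analysis. For each insert, divide the receiver accumulation rate by membrane area and starting donor concentration to obtain Papp. Use each peptide's cell-free insert value to calculate Pe from 1/Pe = 1/Papp − 1/Pblank. Present the ratio of targeting to scrambled peptide with its uncertainty across independent differentiations, and give the assay day and resistance readings.

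Then report that the targeting peptide showed no detectable advantage under these conditions. Keep the claim to this culture model, since behaviour in a living mouse needs its own confirmation.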